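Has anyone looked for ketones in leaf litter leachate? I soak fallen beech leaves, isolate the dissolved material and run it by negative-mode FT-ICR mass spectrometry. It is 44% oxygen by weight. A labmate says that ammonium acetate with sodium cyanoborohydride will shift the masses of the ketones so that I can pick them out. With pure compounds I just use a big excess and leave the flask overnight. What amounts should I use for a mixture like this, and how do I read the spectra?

Leave the big excess behind, because it can suppress labeling in natural organic matter. A reasonable first guess is 10 equivalents of ammonium acetate and 2 of cyanoborohydride per sample oxygen. At 50 and 10, you may get only half as much nitrogen-containing signal, about what you would see at 2 and 0.4. So a faint result never tells you by itself to add more. The mechanism is unknown and the optimum may differ for leaves, so try all three levels in replicate, along with several reagent-free controls.

For the amounts, oxygen in millimoles is milligrams × mass fraction ÷ 16. Your 2 mg aliquot has 0.055 mmol, making the central dose 42 mg of acetate and 6.9 mg of hydride.

At the bench, put each aliquot in 1 mL of anhydrous methanol under argon. Add the acetate, wait 30 minutes, and add the hydride. Molecular sieves lose material for little benefit. Stir at room temperature for two days, remove the solvent, redissolve at pH 2 and run a solid-phase extraction. Use a fume hood, because acidifying can give off hydrogen cyanide.

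To pick the dose, plot both extracted nitrogen and the nitrogen-containing fraction of total intensity against equivalents, and take their shared maximum. If it lies at an end, widen the range. The newly appearing formulas should almost all contain nitrogen.

To read the spectra, search for up to three increments of 1.0316 Da (2.0287 Da with nitrogen-15). Count a hit when product intensity divided by precursor intensity exceeds the same ratio in the control times a cutoff. Lift the cutoff until control-against-control hits number less than 1% of treated-against-control hits.

The reaction will be incomplete. Waiting a week converts more, though you get less carbon back and only somewhat more identifications. Treat your total as a rough lower limit, and call it ketones plus aldehydes unless you know your leachate has few aldehydes.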